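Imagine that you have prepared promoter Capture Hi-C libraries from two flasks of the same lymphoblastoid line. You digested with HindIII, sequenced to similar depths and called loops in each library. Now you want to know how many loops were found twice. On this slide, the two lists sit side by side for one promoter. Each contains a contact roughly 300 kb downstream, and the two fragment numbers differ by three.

Those fragments are only three apart, and an experienced analyst would suspect a single loop. With so few ligation products sampled per fragment, a summit wanders even between excellent libraries. Join the lists on fragment number and you score that loop as two failures.

How often calls coincide exactly depends on the software: less than a tenth of the time for ChiCMaxima, and around half for GOTHiC. Please don't read that as a quality ranking, because the calls that agree most can overlap active chromatin least.

Instead, take each call and ask how far away the other replicate's closest call for that bait lies. Plot those distances and pick a tolerance, typically 20 kb. Keep the calls that have a partner within it. Agreement will rise, so report both rates and say what you divided by. The price is resolution, since several enhancers can fit inside 20 kb.

Results vary between laboratories, so test this yourselves. Superimpose the smoothed, quantile-normalized profiles and see whether the displaced calls really belong to one peak.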